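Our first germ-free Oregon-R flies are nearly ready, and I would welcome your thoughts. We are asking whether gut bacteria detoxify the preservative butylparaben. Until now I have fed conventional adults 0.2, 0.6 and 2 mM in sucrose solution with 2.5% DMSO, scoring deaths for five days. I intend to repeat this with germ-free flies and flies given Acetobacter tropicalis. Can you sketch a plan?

Change the solvent level before you spend those flies. Within a few days, 2.5% DMSO can kill germ-free adults while conventional ones stay healthy, which looks just like the detoxification you are seeking. A sucrose-only control would diagnose the failure, but you would still have to start over.

1. Use 0.25% DMSO throughout, including a fresh conventional series. Add 25 µL of 80, 240 or 800 mM stock per 10 mL of feeding solution.
2. Check that the strongest stock dissolves before filter sterilizing. If it will not, lower that dose or validate another vehicle.
3. Run a five-day germ-free pilot of vehicle against sucrose alone, keeping the sexes separate. No exact safe threshold is known, so this check matters.
4. Include both controls for every microbial group in the main assay. Flies carrying A. tropicalis may survive worse than germ-free flies even at 0.25%.
5. If vehicle survival falls short in any group, cut DMSO for all and repeat. Otherwise, calculate butylparaben's effect against each group's vehicle, then compare groups.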